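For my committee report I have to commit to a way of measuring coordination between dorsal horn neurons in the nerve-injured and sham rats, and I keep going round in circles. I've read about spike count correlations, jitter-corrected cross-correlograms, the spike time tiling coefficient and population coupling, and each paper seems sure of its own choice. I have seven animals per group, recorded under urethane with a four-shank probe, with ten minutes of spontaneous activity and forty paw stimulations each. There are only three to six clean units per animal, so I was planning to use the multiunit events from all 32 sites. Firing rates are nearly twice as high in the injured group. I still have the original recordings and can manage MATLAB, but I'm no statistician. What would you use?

I'd use the spike time tiling coefficient on the spontaneous multiunit activity, taking only pairs on different shanks. It is relatively insensitive to firing rate, your main confound, and separate shanks keep one spike from being counted on two sites.

Re-extract events identically in all rats, at about 4.5 times a robust noise estimate, and remove artefacts, watching for breathing and heartbeat. Shared background voltage may still trigger events on separate shanks together, mimicking coordination. If many pairs coincide within ±0.5 ms above chance (the other site's rate times 1 ms), decorrelate every rat's voltages before thresholding (ZCA whitening, with the covariance estimated from spike-free stretches). This could distort real submillisecond synchrony, so check that rates and waveforms hold and report both versions.

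Fix the tiling window at ±10 ms, with 5 and 50 ms as checks. Urethane state changes can make everything rise and fall together, so subtract each pair's average value after jittering spikes by about five times the window.

Average the pairs to get one number per rat, then compare seven against seven with a rank-sum test (ranksum in MATLAB), plotting every animal. Repeat after randomly deleting events until the groups' rates match. If the difference survives, event counts alone are unlikely to explain it.

Spike count correlations are rate sensitive and noisy with forty trials, correlograms are better for questions about precise lags, and population coupling is most informative with more single units. Keep the paw responses as a secondary analysis, subtracting trial-shuffled values to remove shared stimulus drive.

For the report, you could write: "Coordination between multiunit sites will be measured as the jitter-corrected tiling coefficient across shanks, with rate-matched controls and the animal as the experimental unit."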